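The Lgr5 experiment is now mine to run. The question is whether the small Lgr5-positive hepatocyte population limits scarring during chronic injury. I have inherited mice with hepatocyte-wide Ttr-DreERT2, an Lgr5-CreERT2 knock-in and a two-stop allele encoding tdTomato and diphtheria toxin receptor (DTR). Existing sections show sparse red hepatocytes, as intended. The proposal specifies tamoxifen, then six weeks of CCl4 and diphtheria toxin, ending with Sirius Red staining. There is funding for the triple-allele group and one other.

If these cells are protective, ablation should increase fibrosis, so I need to ask what else could increase it in the same mice.

I will start with what each driver does alone. Cre leaves the relatively few Lgr5-expressing liver cells behind one stop. Dre does that to almost every hepatocyte. Stray killing should be about population size × fraction recombined × probability of lethal leak, and without leak measurements I must worry most about the hepatocytes. A little read-through, combined with weeks of toxin, could scar the liver without any Cre.

My instinct was to match the knock-in with Lgr5-CreERT2;DTR controls. But those mice would avoid that scarring, and the difference would look just like the protective role we hope to find. My one control must therefore be Ttr-DreERT2;DTR littermates, on the same tamoxifen, toxin and CCl4 schedule. Replacing tamoxifen or toxin with vehicle would hide the problem again. Extra funding would go to Lgr5-CreERT2;DTR mice and mice with both drivers but no receptor.

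The sparse red labeling settles nothing, since a cell can carry a lethal amount of receptor without visibly glowing. Equally, leak is only a proposed explanation for a thinly documented effect. I will test it by giving Ttr-DreERT2;DTR mice the full schedule without CCl4, with and without toxin, and measuring ALT, cell death and collagen.

Six weeks also needs justifying. Background that is mild at four weeks may not stay mild, so the pilot must cover all six. I will use the shortest course that removes the target with little damage, and move to another system if background approaches the effect we expect.

For analysis, I will record total and zonal fibrosis. CCl4 chiefly injures zone 3, so I will check any scarring in zones 1 and 2 against the pilot. The write-up will acknowledge the unmatched Lgr5 knock-in and Cre effects.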